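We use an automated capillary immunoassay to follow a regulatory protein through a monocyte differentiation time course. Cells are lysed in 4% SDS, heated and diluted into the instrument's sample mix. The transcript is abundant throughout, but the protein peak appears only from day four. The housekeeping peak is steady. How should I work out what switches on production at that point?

First find out whether the early cells already contain some protein. A capillary instrument depends on extraction just as a membrane blot does, and 4% SDS does not ensure complete recovery. A rise from low to high can therefore resemble an on switch. Your housekeeping peak cannot establish recovery of a different protein.

1. Prepare your lysis buffer with and without **300 mM NaCl**. In a 10 mL batch, 0.6 mL of 5 M NaCl takes the place of 0.6 mL of water. Avoid potassium salts because they precipitate SDS.
2. Collect early cells and late, clearly positive cells. Give them two cold PBS washes and make two equal pellets from each harvest.
3. Add one buffer to each pellet at roughly 50 µL per million cells. Apply the same sonication and heat to all tubes.
4. Dilute the extracts equally to meet the manufacturer's salt and detergent limits. Match their final salt concentrations so that separation is comparable.
5. Analyze equal cell equivalents in one run, comparing total target peak areas within the linear range after normalization to the housekeeping peak.
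6. If salt gives a repeatable gain, confirm the peak by knockdown and extract the entire time course that way. Try other salt concentrations and re-extract any residue to check what you still miss.

This approach rests on qualitative western evidence for RGC-32 alone, so no particular gain is assured. If the pairs agree, keep your protocol and call the early protein undetectable under those conditions.

A specific early peak would show that protein is present before day four. If it remains scarce relative to mRNA, perform proteasome inhibition and a cycloheximide chase with the better extraction. Include a short-lived control expressed in your cells, and stop while they remain healthy. Stable protein that does not build up with inhibition would point indirectly to reduced early translation.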